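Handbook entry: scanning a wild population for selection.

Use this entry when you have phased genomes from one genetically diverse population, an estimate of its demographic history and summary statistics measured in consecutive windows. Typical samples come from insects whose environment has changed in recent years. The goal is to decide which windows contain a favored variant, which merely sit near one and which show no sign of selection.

1. Add partial hard, partial soft and their respective linked classes to the standard five. Training solely on completed sweeps sends most centered partial hard sweeps to linked classes and few to soft.
2. Simulate roughly 2,000 windows per class under your population's history, ending partial sweeps uniformly from 0.20 to 0.99, because sampling can catch any stage.
3. Train five-class and nine-class networks and compare their held-out confusion matrices. Expect most partial hard sweeps to be recovered and other accuracy to hold, but confirm it, since laboratories do not all agree.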